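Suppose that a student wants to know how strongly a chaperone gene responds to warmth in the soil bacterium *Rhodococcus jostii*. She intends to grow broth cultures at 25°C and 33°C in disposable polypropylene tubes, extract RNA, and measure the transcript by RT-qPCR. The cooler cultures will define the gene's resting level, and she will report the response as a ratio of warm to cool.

**1. What does her baseline assume?**

It assumes that the tube has no influence on the gene. That assumption can fail in a relative, *Rhodococcus equi*. Its vapA gene is off at 30°C in glass, but some plastic tubes activate it, and strongly inducing polypropylene gives around 70 times as much mRNA. A baseline raised that far conceals most of a temperature response.

**2. Should she conclude that her gene will behave likewise?**

No. The vapA response depends on the regulators VirR and VirS, and an effect in other species or pathways is unproven. It does give her reason to start with glass and to check plastic before treating it as inert.

**3. How should she set up the work?**

She should divide one glass-grown starter among at least three glass tubes and three tubes from her polypropylene lot at 25°C, adding a 33°C glass culture for comparison. She then harvests them together and runs her RT-qPCR. If the cool cultures agree, she can use that lot, with a glass control in each run. If they differ, she should grow everything in glass.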